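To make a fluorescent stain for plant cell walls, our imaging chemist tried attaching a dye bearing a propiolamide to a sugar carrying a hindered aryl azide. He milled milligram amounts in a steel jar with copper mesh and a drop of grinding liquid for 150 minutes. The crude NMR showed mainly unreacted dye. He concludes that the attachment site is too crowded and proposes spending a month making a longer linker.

The linker deserves another day at the mill first. Add one equivalent of sodium ascorbate and extend milling to 6–8 h at 30 Hz. Although the copper is already metal, this reductant can raise a bulky pair's yield severalfold, and the extra hours can raise it considerably further. A brief run without it therefore cannot show that the site is unusable. Evidence is sparse and may not carry over to dyes, so include an ascorbate-free jar and assay both against an NMR standard at 3, 6 and 8 h.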